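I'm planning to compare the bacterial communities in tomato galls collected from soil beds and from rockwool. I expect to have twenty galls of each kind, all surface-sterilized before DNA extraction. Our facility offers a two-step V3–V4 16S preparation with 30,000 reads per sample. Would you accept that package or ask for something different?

Ask for V5–V7, with blocking oligos against both tomato chloroplasts and mitochondria in the first PCR. Bacterial primers amplify the rRNA genes of both, and the standard package would mostly buy you tomato. Even chloroplast-discriminating primers plus size selection leave gall libraries over 90% host. Blocking multiplies the bacterial share roughly twentyfold, and V5–V7 gives a better share than blocked V3–V4.

Each oligo should match its tomato target perfectly, match bacteria badly and end in a 3′ C3 spacer. Use 25 ng of DNA and 0.2 µM of each primer in a 25 µL high-fidelity reaction, tuning blocker concentration and annealing temperature. Then bead-clean, size-select and index.

Experience with blockers varies by lab, so first sequence three extracts with and without them, plus a blank. You want a larger bacterial fraction and no consistently missing taxa at the same bacterial depth.

Most reads will still be plant. You need around 10,000 bacterial reads per gall, which means 100,000 in total if your worst sample is 10% bacterial. Set the order from your pilot, and prepare all forty galls identically.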